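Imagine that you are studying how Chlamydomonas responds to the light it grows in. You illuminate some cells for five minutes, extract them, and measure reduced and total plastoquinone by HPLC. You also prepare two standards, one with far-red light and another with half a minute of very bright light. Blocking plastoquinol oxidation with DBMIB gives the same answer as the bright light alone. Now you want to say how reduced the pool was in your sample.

You might call that bright standard the maximum. But expect it to reduce only about half of all the plastoquinone, while five gentler minutes can reduce two-thirds. Time probably lets stored molecules exchange with the active pool. DBMIB confirms only that you saturated what was quickly accessible.

So first report F, plastoquinol divided by total plastoquinone. Then use your oxidized and reduced standards to calculate 100 × (F − F_ox)/(F_red − F_ox), and call it an index. When it exceeds one hundred, keep it. It tells you that reduction went beyond the pool you calibrated.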